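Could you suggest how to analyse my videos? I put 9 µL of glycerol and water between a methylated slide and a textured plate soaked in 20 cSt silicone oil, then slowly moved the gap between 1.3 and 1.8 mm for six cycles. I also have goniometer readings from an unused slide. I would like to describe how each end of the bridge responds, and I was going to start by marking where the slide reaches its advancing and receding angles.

You may find no such plateaus. Oil can creep over the bridge and collect on the slide as a ridge that pins the contact line, roughly doubling the dry angle range. Plot angle and radius against gap for each plate separately. Expect the infused end to slide at almost constant angle, while the slide's footprint barely changes and its angle falls on stretching and rises on compression. Report that whole sloping loop. To check the cause, cycle a sessile drop's volume on the slide before and after oil contact. A wider range indicates pinning.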